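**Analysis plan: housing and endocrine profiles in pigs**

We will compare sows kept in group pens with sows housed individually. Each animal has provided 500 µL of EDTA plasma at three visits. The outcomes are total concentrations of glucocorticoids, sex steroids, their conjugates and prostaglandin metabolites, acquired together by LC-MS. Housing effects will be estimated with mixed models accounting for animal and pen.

Each peak represents only the analyte that survives preparation. Circulating steroids are partly protein-bound, and that portion can be lost during deproteinization. We will therefore digest samples first. Phosphoric acid will be omitted because, although intended to disrupt binding, it can decrease recovery.

Plasma containing internal standards will receive proteinase K (0.4 mg/mL) and CaCl2 (5 mM) and be shaken for 15 minutes at 37 °C. Precipitation will follow, using 250 µL of 0.1 M ZnSO4 and 500 µL of cold methanol. After chilled mixing and centrifugation, supernatants will be adjusted with water to 25% methanol and applied to conditioned HLB. Water and 5% acetonitrile washes will precede acetonitrile elution.

This approach has limited validation and cannot be assumed to transfer to pigs. A pilot will assess native yields across digestion times, including no digestion, alongside enzyme blanks. Recovery at three spike levels will be calculated from raw areas as 100 × (pre-preparation spike)/(post-preparation spike), corrected for supernatant transfer. Conditions will be fixed before study samples are thawed.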